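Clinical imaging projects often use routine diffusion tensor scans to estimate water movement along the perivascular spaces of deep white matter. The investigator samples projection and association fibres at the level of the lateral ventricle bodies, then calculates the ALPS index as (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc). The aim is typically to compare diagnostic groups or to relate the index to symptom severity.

The result depends heavily on which voxels are sampled. Left–right axons mingled with the main tract enlarge the numerator, yet may leave colour and fractional anisotropy looking normal. In healthy older adults the excess can approach a tenth of the index. It may be smaller in degenerated tissue, so it need not cancel between groups.

Regions should therefore be drawn on an image that exposes crossings. Using data near b = 1000 s/mm², calculate the ratio of the middle to the smallest eigenvalue, and black out the colour map wherever it exceeds 1.8. Settle this empirical limit beforehand by testing it on known crossings and coherent tracts. A blinded observer then positions a 4 mm square in each band of each hemisphere, avoiding lesions and blackened voxels. An independent measurement from the unaltered map is reported alongside.

The adjustment is imperfect. Weak crossings and those shallower than about 50° escape it, and because the eigenvalue ratio resembles the index, true perivascular signal may be lost. Supporting evidence remains limited, and neither value is an established measure of glymphatic function.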